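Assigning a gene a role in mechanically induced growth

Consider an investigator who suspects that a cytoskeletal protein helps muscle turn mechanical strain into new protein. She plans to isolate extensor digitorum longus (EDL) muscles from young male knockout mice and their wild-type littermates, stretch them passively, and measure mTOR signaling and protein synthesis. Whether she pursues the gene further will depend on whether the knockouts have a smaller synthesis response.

A lost response can be recognized only if the controls display it, and that depends on the bath. Stretched EDL in Krebs-Henseleit buffer activates mTOR yet shows no detectable increase in synthesis, despite supplementation with 25 mM glucose and 1× MEM amino acids. Both genotypes could therefore look flat, and an important gene could be dismissed. Phosphorylation of p70S6K at Thr389 would give no warning, since it increases in buffer as well as in high-glucose DMEM. In DMEM, synthesis increases too. The basis of this difference remains unexplained.

The investigator should accordingly use high-glucose DMEM, held at 37 °C under 95% O₂ and 5% CO₂ and refreshed at 30-minute intervals. One muscle per animal receives intermittent 15% stretch while the other rests. Both are labeled with ³H-phenylalanine from 60 to 90 minutes, and any blots come from the same medium.

These responses are established for young male EDL in a single setup, so her own line needs direct confirmation. She should verify that stretch raises incorporation in the wild-type littermates, then judge the gene by comparing stretched-to-resting incorporation ratios between genotypes.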